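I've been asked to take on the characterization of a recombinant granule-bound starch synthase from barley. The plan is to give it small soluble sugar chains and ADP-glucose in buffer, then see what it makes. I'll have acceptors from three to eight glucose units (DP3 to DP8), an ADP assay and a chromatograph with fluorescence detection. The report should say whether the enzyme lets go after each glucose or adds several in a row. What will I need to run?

Above all, I need to let the chains get long enough. This enzyme looks distributive, releasing after each addition, through DP6. Then DP7 piles up and a low tail runs out to around DP20. A quick maltotriose reaction would show me only the first part.

I'll begin with initial rates on every length, using coupled ADP detection with 10 mM acceptor and 1 mM ADP-glucose at pH 8.5 and 37°C. I expect little change through DP7 and close to a tripling at DP8. ADP only counts transfers, so I need product profiles too.

For those I'll use 1 mg/mL enzyme, 5 mM maltotriose and 7.5 mM ADP-glucose. I'll sample before adding donor and continue for up to 24 hours, until products are beyond DP7. Each aliquot gets two minutes at 95°C, then 2-aminobenzamide labeling and chromatography. I'll discard late points where chains shorter than the acceptor are building up.

Alongside, I'll run DP8. That reaction is essentially over within an hour, so sampling must start within minutes. I'm looking for a long tail while DP8 still exceeds DP9.

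Then I'll calculate what release alone predicts from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), with c as concentration and k as my relative rate for each length. I'll compare at equal glucose incorporation and try a range of rates above DP8. A mismatch only rejects the model I tried, as long chains might be released and then extended very quickly.

How do I separate that from retention? If released products react r times faster than the acceptor, roughly rx/2 of them get extended again at low fractional conversion x. That goes to zero with x. So I'll take several low-conversion DP8 samples, subtract the starting impurities, and plot the amount at DP10 and above, divided by the amount at DP9 and above, against x.

If the intercept is clearly positive, I'll report the length dependence with support for processivity. If it approaches zero, I'll report the length dependence and treat DP8 as distributive.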